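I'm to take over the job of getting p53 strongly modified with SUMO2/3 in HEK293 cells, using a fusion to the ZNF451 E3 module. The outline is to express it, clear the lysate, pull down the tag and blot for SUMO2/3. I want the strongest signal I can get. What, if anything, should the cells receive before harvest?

My reflex is MG132, since SUMO chains can send proteins to the proteasome. But with this fusion, pulled from cleared HEK293 lysate, 20 µM for 4 hours weakens the SUMO2/3 signal. Not every lab sees the same thing on blocking the proteasome, so I need my own check. I'll split a transfection between drug and vehicle, immunoprecipitate both, and divide SUMO2/3 signal by tag signal so that uneven recovery can't fool me. Unless the drug pushes that number up, I'm leaving it out.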